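Normalisation in RNA sequencing is meant to make samples comparable, by scaling every gene to the amount sequenced. Many genes do not rise in step with that amount, however, so the adjustment leaves trends that can make unrelated genes look coordinated. An adjustment built on a mistaken assumption writes its own pattern into the data.

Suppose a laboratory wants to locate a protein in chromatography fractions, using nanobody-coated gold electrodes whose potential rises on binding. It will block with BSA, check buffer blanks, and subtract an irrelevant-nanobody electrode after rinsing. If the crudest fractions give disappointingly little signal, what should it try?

The control electrode, like the sequencing total, is trusted to represent the background. But passing contact with proteins can raise its potential, for reasons still unknown, while buffer blanks look perfect. Subtraction would then conceal binding, and good fractions might be discarded.

Sequencing analysts correct each gene by computation, whereas this remedy lies at the bench. First inspect the control's own response to target-free extract. If it rises, soak all sensing and control electrodes overnight at 4 °C in 10 nM lysozyme in 1× phosphate-buffered saline, then rinse and take fresh baselines. Evidence for this recipe is narrow, so before rerunning the fractions, confirm that extract now leaves the control within blank variability and that purified target still moves the sensor.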